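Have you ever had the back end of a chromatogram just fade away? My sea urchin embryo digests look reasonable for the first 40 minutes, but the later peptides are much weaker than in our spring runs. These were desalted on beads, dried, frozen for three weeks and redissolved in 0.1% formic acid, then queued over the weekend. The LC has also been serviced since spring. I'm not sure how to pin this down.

My best bet is that hydrophobic peptides stayed on the tube or vial walls. Drying, redissolving in plain formic acid and a weekend queue all encourage that.

Inject a freshly prepared HeLa standard and compare it with spring.

1. If it looks normal, suspect adsorption. Re-extract an original tube with 0.1% formic acid containing 0.015% dodecyl maltoside (DDM), sonicate for five minutes and inject promptly.
2. If it also fades, suspect the LC. Delayed or broad late peaks call for checking solvent B, leaks and pump calibration. With unchanged retention, check spray stability late in the gradient.
3. If the standard is fine but re-extraction fails, suspect bead losses. Compare a digest before and after clean-up, with C18 tips as your fallback. For nanogram digests run with a trap column, adding 0.01% mixed-length polyethylene glycol before binding to carboxylate beads may limit adsorption. Try one aliquot first.

Next time, avoid complete drying and load vials daily.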